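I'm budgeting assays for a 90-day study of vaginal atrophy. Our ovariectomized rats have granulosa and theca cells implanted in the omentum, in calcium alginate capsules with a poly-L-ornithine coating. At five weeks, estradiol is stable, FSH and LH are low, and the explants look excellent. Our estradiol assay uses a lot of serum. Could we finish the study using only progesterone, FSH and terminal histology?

Keep measuring estradiol weekly through day 90. It can slide from day 40-60 while progesterone holds, gonadotropins stay low, and capsules remain intact with living cells and little fibrosis. Your reduced panel would miss that.

Labs' outcomes conflict for unknown reasons, and uncoated subcutaneous beads can last twelve weeks, so check your own trend.

If only estradiol drops, suspect the gel before luteinization. Stain explants with von Kossa, then compare otherwise identical strontium and calcium capsules. Strontium may prevent both calcification and the drop, though evidence is limited.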